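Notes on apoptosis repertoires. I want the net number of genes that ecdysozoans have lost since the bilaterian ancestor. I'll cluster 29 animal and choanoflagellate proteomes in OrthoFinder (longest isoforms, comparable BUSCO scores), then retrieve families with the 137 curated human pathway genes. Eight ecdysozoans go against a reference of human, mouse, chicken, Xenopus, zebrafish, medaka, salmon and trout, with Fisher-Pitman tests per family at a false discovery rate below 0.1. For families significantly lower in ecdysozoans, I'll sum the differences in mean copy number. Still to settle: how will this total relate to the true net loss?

Your subtraction treats the vertebrate mean as the ancestral bilaterian count, and that is the main difficulty. All eight references share two rounds of whole-genome duplication, the four fish share a third, and salmon and trout share a fourth. Caspases, BCL-2 proteins and TNF receptors have also expanded locally. A family with one ancestral copy, one in ecdysozoans and three in vertebrates would score two losses when none occurred. Such gains could easily rival or exceed the real losses, and comparable BUSCO scores do nothing to correct them.

Some errors run the other way. Human queries miss ancestral families that vertebrates have lost, and the significance filter drops patchy losses. These are unlikely to offset duplication across so many families, particularly as summing only deficits also ignores the ecdysozoan gains that belong in a net figure.

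Your total will most likely overestimate the true net loss substantially, possibly severalfold. Instead, reconstruct each family's copy number at the bilaterian node by gene-tree reconciliation or a birth-death model, using amphioxus, echinoderms, molluscs and annelids, with cnidarians as outgroups. Then subtract the ecdysozoan counts from that estimate across all families, regardless of sign or significance.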